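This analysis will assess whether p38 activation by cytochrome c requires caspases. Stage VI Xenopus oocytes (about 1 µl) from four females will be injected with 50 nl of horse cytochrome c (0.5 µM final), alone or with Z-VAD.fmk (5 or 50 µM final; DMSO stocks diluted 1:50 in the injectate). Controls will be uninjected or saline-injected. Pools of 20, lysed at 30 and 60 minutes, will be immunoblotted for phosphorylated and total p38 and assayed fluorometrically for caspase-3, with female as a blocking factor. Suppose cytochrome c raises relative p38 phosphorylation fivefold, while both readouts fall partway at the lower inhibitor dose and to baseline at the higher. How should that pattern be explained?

The inhibitor brings DMSO with it, and none of the controls contains that solvent. The amount is small, however. A 1:50 dilution gives 2% in the injectate, and 50 nl entering about 1 µl leaves roughly 0.1% in the oocyte, which these cells ordinarily tolerate well. Both inhibitor doses also deliver the same amount of DMSO, so solvent cannot explain why 50 µM suppresses more than 5 µM. It is not a credible source of this pattern.

The result will therefore be read as evidence that cytochrome c activates p38 through caspase activity. Cytosolic cytochrome c promotes assembly of the Apaf-1 apoptosome, which activates caspase-9 and then caspase-3, and p38 phosphorylation lies downstream of that cascade. Partial caspase inhibition at 5 µM leaves a partial p38 response, while full inhibition at 50 µM removes it. The caspase assay confirms that the inhibitor reached its target, and normalising to total p38 separates a change in phosphorylation from a change in protein amount. Saline injection accounts for the puncture and added volume.

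We will report phosphorylated-to-total p38 ratios and caspase activity at each time, comparing treatments within females and treating the four females as the biological replicates. A return to baseline will mean that essentially all the detectable p38 response in the first hour requires caspases. Because Z-VAD.fmk inhibits the family broadly, the conclusion will not name an individual caspase.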